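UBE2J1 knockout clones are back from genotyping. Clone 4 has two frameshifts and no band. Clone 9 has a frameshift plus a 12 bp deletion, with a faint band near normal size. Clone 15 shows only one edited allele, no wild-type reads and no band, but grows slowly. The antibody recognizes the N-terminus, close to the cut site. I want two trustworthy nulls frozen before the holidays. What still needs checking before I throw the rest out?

Clone 4 is probably a null, clone 15 is unresolved, and I'd drop clone 9, whose in-frame deletion probably leaves functional protein. Freeze 4, 15 and several untested backups now, so that validation needn't beat the holidays.

The main gap is the antibody. An edit could destroy its epitope while exon skipping or a downstream start still produces protein. Reblot with an antibody against a more C-terminal region, alongside a parental dilution series, and look for shorter products. If you can't get one in time, sequence RT-PCR products spanning the edited exon, although that won't exclude a downstream start.

Clone 15 could carry identical edits, or have a large deletion or loss of heterozygosity hiding the other allele. Run a PCR spanning several kilobases around the cut, plus copy-number qPCR. A deletion confined to UBE2J1 is fine, but I'd replace the clone if it extends into neighboring genes. Check that clone 4's reads show no third allele, too.

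Then test both for stabilization of a UBE2J1-dependent HRD1 substrate, and for rescue by wild-type UBE2J1. If clone 4 grows normally, clone 15's slow growth is probably clonal, so a healthy backup with frameshifts in every allele would be a better second line.

Bank about five mycoplasma-tested vials of each with matched parental cells, and discard the rest only once two clones pass.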